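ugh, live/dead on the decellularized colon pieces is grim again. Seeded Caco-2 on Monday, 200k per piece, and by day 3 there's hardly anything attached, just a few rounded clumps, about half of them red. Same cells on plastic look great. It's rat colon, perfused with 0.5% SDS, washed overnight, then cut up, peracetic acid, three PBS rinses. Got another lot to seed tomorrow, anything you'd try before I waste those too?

My bet is residual SDS, with leftover peracetic acid a close second. An overnight wash is short after 0.5% SDS, three rinses may leave acid and peroxide behind, and dying cells alongside happy plastic controls fit either. Start washing the new lot now, in about 50 ml of sterile PBS per few pieces, rocking at room temperature because SDS precipitates in the cold. Change it every hour or two today, then soak overnight at 37°C in complete medium. The serum helps mop up detergent and supplies attachment proteins.

Before that long wash, let one piece sit in a little PBS for half an hour and test the liquid. A positive peroxide strip or low pH points to peracetic acid, while lasting foam after shaking suggests SDS, though no foam doesn't clear it. Tonight, put a washed piece in a well of growing Caco-2, ideally in an insert, next to an untreated well. If those cells round up by morning, hold off seeding and wash for another two or three days. If you can't run that check, seed just two or three pieces tomorrow and keep the rest washing.

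The other possibility is that the cells are sliding off and dying unattached. Lay or pin each piece mucosa up, remove excess liquid, and add your 200k in 20 to 30 µl, or inside a cloning ring. That's plenty for about half a square centimeter. Give them two hours in a humid incubator, without letting them dry, before gently topping up. Check one piece at 24 hours and look at the plastic around it, too. Healthy cells there with a bare scaffold suggest an attachment problem, while dead cells in both places suggest something is still leaching.

If well-washed pieces stay bare, coat them with collagen I at about 50 µg/ml. For the next batch, try 0.1% SDS and follow it with 1% Triton for 30 to 60 minutes before washing, which helps remove bound SDS.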